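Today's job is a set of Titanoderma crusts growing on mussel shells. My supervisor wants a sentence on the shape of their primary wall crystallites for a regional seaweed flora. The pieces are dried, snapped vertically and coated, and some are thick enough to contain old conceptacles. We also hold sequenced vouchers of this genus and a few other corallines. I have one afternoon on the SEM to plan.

My main decision is which tissue to describe. In Lithophyllum, primary crystallites are regular rhomboids in the hypothallus but often look like grains in the perithallus. If Titanoderma behaves similarly, photographing the handiest walls could put a false "granular" into the flora.

I cannot assume that it does. The evidence is qualitative, comes from another genus, and has not held up in every lab. I will therefore start by comparing tissues within our sequenced vouchers.

On each new crust, I will find the cells lying against the shell or, failing that, prostrate cells covering a buried conceptacle. Where neighbouring filaments meet, I will image the outermost wall layer face-on, ignoring radial rods and the lumen lining. Lithophyllum plates are about 0.3–0.4 µm across, which gives me a scale to search at. Several cells must agree, and I will compare them only with voucher hypothallus.

Without any hypothallus, I will try epithallial and meristem side walls, writing "undetermined" if they show only irregular grains. My sentence for the flora will name the tissue.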